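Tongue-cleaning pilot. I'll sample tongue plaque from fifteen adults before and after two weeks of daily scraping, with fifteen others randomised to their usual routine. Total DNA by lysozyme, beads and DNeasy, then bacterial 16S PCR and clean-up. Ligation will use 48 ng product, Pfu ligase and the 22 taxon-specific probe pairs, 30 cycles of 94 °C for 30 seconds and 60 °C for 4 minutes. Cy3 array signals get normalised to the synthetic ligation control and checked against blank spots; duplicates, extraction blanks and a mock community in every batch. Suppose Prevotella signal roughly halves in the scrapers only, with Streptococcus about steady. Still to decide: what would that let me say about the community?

Start with what enters the ligation. Assuming near-full-length 16S amplicons, 48 ng is roughly 50 fmol, and every sample contributes that amount however much plaque was on the tongue. The synthetic control corrects for ligation and array performance, but cannot restore the original bacterial load. Your signals therefore track shares of the amplified community.

Human DNA could in principle interfere with the probes, but it would need to be abundant at that stage. Even if a few tens of nanograms entered the PCR, they would sit beside roughly a microgram of product, leaving a nanogram or so in the ligation. That is under a thousand genome copies against about thirty billion amplicons. Ligation also requires two adjacent matched probes, so host DNA is a negligible competitor.

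Saturation deserves a closer look. Ligation accumulates roughly linearly, so a taxon making up 20% of the pool supplies about 10 fmol of template and at most 300 fmol of product over 30 cycles, probably much less as amplicon strands reanneal. That could compress the signal if its probes are limited to a few hundred femtomoles or its spot fills up. Compression would tend to understate the Prevotella fall rather than create it, although it could hide a modest Streptococcus change. A dilution series of your mock community would show whether both lie in the responsive range.

You could say that two weeks of scraping reduced the relative representation of Prevotella compared with usual care, while that of Streptococcus showed little change. This supports a compositional shift, with Prevotella falling relative to Streptococcus, by roughly twofold if the response is linear. It would not establish that Prevotella numbers halved or that Streptococcus was spared, since both could have fallen by different amounts. For absolute claims, add total 16S qPCR on samples from a standardised tongue area.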